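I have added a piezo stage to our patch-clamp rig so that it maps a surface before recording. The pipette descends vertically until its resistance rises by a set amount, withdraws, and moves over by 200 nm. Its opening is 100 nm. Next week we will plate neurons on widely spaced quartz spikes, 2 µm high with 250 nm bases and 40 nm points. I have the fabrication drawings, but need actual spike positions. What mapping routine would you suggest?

Your rig senses surfaces just as a hopping ion conductance microscope does, so it could report bare quartz where spikes stand. Their walls lie only arctan[(250 − 40)/(2 × 2000)], or 3°, from vertical. Descending beside one barely changes the resistance, and your grid will usually miss the point.

Mount the pipette about 30° above the dish and drive the hops along that same axis. The flanks can then obstruct the opening enough to stop it. Withdraw by more than height/sin 30°, which is 4 µm. Expect a blind strip of height/tan 30°, about 3.5 µm, behind each spike, and turn the dish to fill it in.

Read positions only after correcting the slope and rotating the step-like profiles into dish coordinates. For w measured back along the pipette and u perpendicular and upward, height equals w sin 30° + u cos 30°.

This advice rests on few observations, so rehearse on a spare chip. Use electron microscopy to confirm spacing, shape and lack of damage, and check tilted noise on a calibration grid.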